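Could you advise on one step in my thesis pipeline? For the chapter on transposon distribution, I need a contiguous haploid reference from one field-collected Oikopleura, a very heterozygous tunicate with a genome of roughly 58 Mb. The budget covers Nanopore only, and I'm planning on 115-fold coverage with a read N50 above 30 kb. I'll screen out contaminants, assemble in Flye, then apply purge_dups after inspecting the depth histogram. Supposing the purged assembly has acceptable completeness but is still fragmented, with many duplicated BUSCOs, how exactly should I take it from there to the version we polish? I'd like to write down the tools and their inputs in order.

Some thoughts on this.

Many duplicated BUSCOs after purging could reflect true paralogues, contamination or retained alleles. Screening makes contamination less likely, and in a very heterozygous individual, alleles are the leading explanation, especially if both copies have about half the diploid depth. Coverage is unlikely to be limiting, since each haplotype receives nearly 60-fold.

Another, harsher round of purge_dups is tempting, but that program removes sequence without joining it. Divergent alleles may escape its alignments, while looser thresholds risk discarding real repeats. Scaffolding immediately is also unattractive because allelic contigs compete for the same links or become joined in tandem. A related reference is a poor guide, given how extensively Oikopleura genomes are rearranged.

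The breaks probably arose where divergent alleles forked the assembly graph, so the better question is whether Flye can be given reads that produce fewer forks. The flagged haplotigs offer a way to select them, and one haplotype's coverage should suffice.

First, align the screened reads to the primary contigs and haplotigs together with LAST and last-split, so each read can find its own allele. Second, discard reads assigned to haplotigs, retaining all others, including unaligned ones. Third, reassemble from scratch in Flye. Fourth, rerun purge_dups with fresh cutoffs, since half depth alone no longer marks a haplotig. Repeat until none are flagged, saving each round.

Dropping split reads that align mostly to haplotigs is a sensible but untested rule. The gain in contiguity is also uncertain, and should be measured against the once-purged draft. The version to polish is whichever round best balances N50 and low BUSCO duplication without losing completeness, even if it is not the last.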